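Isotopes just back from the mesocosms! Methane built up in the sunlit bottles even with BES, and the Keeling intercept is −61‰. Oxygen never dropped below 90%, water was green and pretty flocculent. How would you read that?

My best bet is oxic production by the phytoplankton or their associated bacteria, but you haven't excluded methanogens. An intercept of −61‰ fits archaea, yet also overlaps the light end of phytoplankton values. BES itself can sometimes stimulate production in lit, oxygenated water, possibly through photosynthetic bacteria, so take your natural rate and intercept from untreated bottles. I'd consider these sources, in order:

- The phytoplankton may be making methane directly. Production should then track light and biomass, and survive gentle floc disruption.
- Bacteria, including cyanobacteria, may be cleaving methylphosphonate, especially if phosphate is scarce. Adding phosphate should suppress this within a day or two.
- Methanogens may be sheltering in the flocs. Large, dense aggregates can turn anoxic inside, particularly overnight, and BES inhibition can be incomplete. Breaking them up should cut production sharply.

The quickest test is to compare intact and gently dispersed flocs, each in light and dark, with and without 10 mM BES. Use triplicate gastight bottles in one water bath, since sunlit bottles warm up, and sample four or five times over 48 hours, including dusk and dawn. Add a lit set with 10 µM phosphate, plus lit 0.2 µm filtrate with and without BES to catch photochemistry or a reagent blank. Equilibrate everything with air first, so methane already trapped in flocs doesn't look like production.

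Before leaning on the intercept, check its confidence interval, because a small concentration rise means a long extrapolation. Measure δ13C of the biomass too, since isotopically light algae would make −61‰ less suggestive of archaea.

If the results stay ambiguous, run separate incubations with 13C bicarbonate, methyl-labelled acetate and labelled methylphosphonate. Keep them short, because fixed carbon soon reaches other organisms. Freeze some untreated flocs at −80 °C now, so you can look for mcrA and phnJ transcripts later. You'll need the mcrA result even if BES leaves the rate unchanged, since stimulation could offset inhibition.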